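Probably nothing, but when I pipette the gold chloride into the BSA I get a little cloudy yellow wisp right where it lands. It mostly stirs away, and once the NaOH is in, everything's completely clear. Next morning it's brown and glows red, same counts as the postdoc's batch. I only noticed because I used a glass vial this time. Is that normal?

Yes, that's normal. Gold chloride solution is strongly acidic, so where it lands, the BSA briefly sees a low pH and a lot of gold, and a little protein comes out of solution with yellow gold complex bound to it. Stirring disperses most of it, and the NaOH dissolves the rest by making the protein strongly negatively charged. It has probably happened every time, and the glass just let you see it.

A clear solution that turns brown overnight and matches the postdoc's counts is what you want, so use this batch as planned.

You don't need to change anything, but a few habits keep the wisp small, which matters more if you scale up:

- Add the gold dropwise into the moving liquid, letting each wisp disperse before the next drop.
- Stir briskly but without foaming, since foam denatures the protein.
- Keep the wait before the NaOH consistent. About two minutes is usual, and it limits how long the protein sits in acid.
- Spot a drop on pH paper after adding the base. It should read around 12.

The time to pay attention is when cloudiness or clumps remain several minutes after the NaOH. That usually means the pH is too low, so check it and make fresh base if needed. If the pH is right, check your gold and BSA concentrations. A purple or wine-red batch with weak emission calls for the same checks, because that color means larger nanoparticles have formed.

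Glass is fine to keep using, provided the vial and stir bar are free of old gold deposits, which can seed those particles. Retire any stir bar with a pink or purple stain. It's also worth adding "brief yellow cloudiness, clears with NaOH" to the protocol for the next person who spots it.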